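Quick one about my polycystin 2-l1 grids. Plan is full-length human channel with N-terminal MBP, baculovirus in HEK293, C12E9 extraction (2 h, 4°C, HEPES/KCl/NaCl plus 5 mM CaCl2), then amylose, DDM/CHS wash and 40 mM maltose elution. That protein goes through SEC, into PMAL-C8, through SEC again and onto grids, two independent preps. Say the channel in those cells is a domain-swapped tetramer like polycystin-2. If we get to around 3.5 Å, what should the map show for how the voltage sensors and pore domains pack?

The first consideration is whether MBP could distort folding or block the pore. It sits on the cytoplasmic N-terminus, separated from S1 by a long, largely flexible segment, and is too large to enter the pore. To change the packing, it would have to reorganise extensive contacts within the membrane and between the extracellular polycystin domains. That is unlikely, and the tag will probably average out of the map.

Detergent extraction and PMAL-C8 exchange could loosen peripheral helices or favour one gating state. Reversing a domain swap, however, would require rearranging intertwined subunits, which is implausible under these mild conditions.

The map should therefore show a roughly fourfold symmetric, domain-swapped tetramer. Each S1–S4 voltage sensor should pack against the S5–S6 pore domain of a neighbouring subunit, with the four pore domains surrounding the central ion pathway and the polycystin domains forming a ring above them. At 3.5 Å, helices and bulky side chains should be clear. The S4–S5 linker establishes the swap directly, so its density should be traced in both preparations. If it is weak, the connections through the polycystin domains and the distance between helix ends can support the assignment. MBP and much of the cytoplasmic termini will probably be unresolved.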